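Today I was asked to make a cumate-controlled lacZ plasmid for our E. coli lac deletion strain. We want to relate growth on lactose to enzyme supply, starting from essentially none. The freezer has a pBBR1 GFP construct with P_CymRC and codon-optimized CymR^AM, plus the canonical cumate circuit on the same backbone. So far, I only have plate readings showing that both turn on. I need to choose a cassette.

My experiment depends on the bottom of the curve, so taking the evolved cassette unchanged would be a mistake. S110G and A171V make it more sensitive, but also leakier and harder to titrate on this backbone. Lying outside the DNA-binding domain does not make them harmless.

I will keep P_CymRC and the optimized gene and put back Ser110 and Ala171. A171V is the larger contributor, but either substitution raises leak, so both must go. I expect this hybrid to be tighter than either freezer stock.

To check, I will titrate all three GFP versions from 3 to 200 µM cumate alongside solvent alone, extending upward if there is no plateau. Dividing blank-subtracted fluorescence by blank-subtracted OD600 will let me compare baseline, maximum and graded range.

Then I will insert lacZ, blot uninduced cells and measure ONPG hydrolysis against an enzyme-free control. An empty lane could still conceal activity. If that activity matters, I will integrate a single copy and retest. My growth controls will be the empty circuit and bare backbone, each with and without cumate.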